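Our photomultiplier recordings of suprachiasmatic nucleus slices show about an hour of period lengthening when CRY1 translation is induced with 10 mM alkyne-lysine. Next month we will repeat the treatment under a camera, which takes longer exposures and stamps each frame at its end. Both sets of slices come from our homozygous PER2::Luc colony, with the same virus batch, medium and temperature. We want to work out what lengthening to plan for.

Peak k is recorded at t(k) = t(0) + kT + d, where T is the tissue's period and d is the fixed recording delay. Subtracting successive peaks cancels d and leaves T.

A readout therefore changes the measured period effect only if something changes T itself. That can happen between mouse lines, since PER2::Luc modifies a CRY1 partner and may respond less than pCry1-Luc, which keeps PER2 native. Here both experiments use one colony, so the oscillator is the same. Plan for about an hour, calculated as the treated period change minus the vehicle change.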